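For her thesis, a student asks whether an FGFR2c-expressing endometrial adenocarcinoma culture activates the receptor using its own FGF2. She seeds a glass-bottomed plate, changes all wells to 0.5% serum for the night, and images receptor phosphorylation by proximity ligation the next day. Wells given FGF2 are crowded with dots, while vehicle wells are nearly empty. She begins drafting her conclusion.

**Why might a quick verdict of "no loop" be wrong?**
Starvation can suppress endogenous FGF2. Her positive control shows only that supplied ligand works.

**What should she do next?**
She should test in 10% serum alongside 16 hours in 0.5%, comparing FGF2 staining and FGFR-inhibitor-sensitive dots per nucleus without added ligand. Losing both on starvation suggests a hidden loop, which FGF2 knockdown can confirm.

**Will every culture behave this way?**
No. Evidence is sparse, labs' results vary, and some FGF loops need no serum. Check both conditions in your own cells.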